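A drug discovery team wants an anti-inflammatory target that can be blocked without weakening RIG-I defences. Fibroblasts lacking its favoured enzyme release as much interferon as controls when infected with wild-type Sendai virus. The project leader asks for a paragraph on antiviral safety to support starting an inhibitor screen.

1. Can the paragraph say that RIG-I defences are spared?

Not yet. This virus can elicit normal interferon despite a partly impaired pathway. How often is unknown, as the evidence concerns a single adaptor.

2. What should the team do first?

It should compare wild-type with established C- or V-deficient Sendai, add Newcastle disease virus and transfected in vitro-transcribed double-stranded RNA, and assess interferon, NF-κB, IRF7 and IRF3.

3. How would that guide the decision?

Defects reversed by restoring the enzyme would flag a risk. Uniformly normal responses would be reassuring, though only for fibroblasts.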